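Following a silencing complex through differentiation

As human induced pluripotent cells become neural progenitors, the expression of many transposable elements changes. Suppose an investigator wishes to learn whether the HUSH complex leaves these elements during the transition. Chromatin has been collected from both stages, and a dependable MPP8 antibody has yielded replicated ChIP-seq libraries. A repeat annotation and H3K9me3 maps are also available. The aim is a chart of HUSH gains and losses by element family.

ChIP locates a protein, and a protein may have several partners. MPP8 belongs to HUSH but also reaches chromatin independently, particularly at LTR elements bound by TRIM28. Because one element can host both forms, MPP8 may accumulate on an authentic target from which HUSH is departing. The chart must therefore rest on TASOR, the subunit that defines the complex.

First, profile TASOR beside MPP8 at both stages. A map from the starting cells alone identifies targets but cannot show what later happens to them. Tagging the endogenous gene avoids the difficulties of TASOR antibodies. Obtain TRIM28 profiles as well.

Second, sort the pluripotent-stage peaks into those with both subunits and those with MPP8 alone. H3K9me3 cannot do this sorting, since many TASOR sites lack it and many MPP8-only sites have it.

Third, divide the targets by TRIM28 occupancy, and further by H3K9me3 and repeat family. Averaging LINE-1 with LTR elements can cancel opposite responses.

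Fourth, calculate for each protein and class:

change = log2(normalized progenitor signal / normalized pluripotent signal)

The TASOR value gives the change in HUSH. A negative TASOR value beside a positive MPP8 value denotes loss of the complex with increased independent MPP8 binding.

Fifth, inspect the MPP8-only sites. A parallel increase where TRIM28 sits points to a process outside HUSH, although it does not prove that released MPP8 moved there.

Last, assess subunit levels by immunoblot and their association by co-immunoprecipitation. If both are preserved, altered targeting is the likely explanation. LINE-1 ORF1 protein provides a functional check.

Evidence for this divergence comes from mouse embryonic stem cells and supplies no correction factor, so human cells need their own paired measurements. MPP8 remains a fair proxy in classes where TRIM28 is absent and the subunits move together. If only MPP8 can be measured, label the chart accordingly and leave HUSH occupancy at TRIM28 sites open.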